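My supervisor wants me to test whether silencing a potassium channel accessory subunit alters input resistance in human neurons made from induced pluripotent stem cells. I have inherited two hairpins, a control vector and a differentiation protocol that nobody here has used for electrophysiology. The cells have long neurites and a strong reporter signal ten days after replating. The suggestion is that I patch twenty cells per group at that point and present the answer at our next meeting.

Neurites and fluorescence do not tell me whether these cells have their eventual resting currents. If the current that depends on my target has barely appeared, there will be little to remove, and a negative result will mean little. Age-matched controls, capacitance correction and extra cells cannot create that signal.

Mouse cerebellar granule neurons are my warning. They are still changing at 8–10 days, and DPP6 knockdown matters much more once they settle, so days 14–18 suit them. Even that timing is loosely established, and I cannot borrow it for human neurons, which often take many weeks.

My first task is therefore to find our plateau. I will sample control and knockdown cells weekly, measuring G = ΔI/ΔV near rest, resting potential, capacitance and firing without sodium channel blockers. Once controls fire repetitively and their resting potential and input resistance stop trending, I will fix a window. Then I will plan feeding and spare coverslips backwards from it, and interleave all three groups in fresh differentiations. The meeting will get a schedule.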